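Fucoidan competition is used to test whether macrophages take up protein-coated nanoparticles through scavenger receptors such as SR-A1. The usual comparison, coated particles with and without fucoidan, assumes that fucoidan only blocks uptake. But in serum-free RAW 264.7 macrophages, high-dose fucoidan increases uptake of bare PEGylated polymersomes, whether their surface is methoxy, hydroxyl or phosphate. Unchanged uptake of coated particles is therefore not enough to rule out a receptor.

The cause of the rise is unknown. Receptor clustering is one possibility, and general stimulation of endocytosis by fucoidan or a contaminant is another. Surface SR-A1 levels do not detectably change. If coated particles get the same boost, it could hide blockade, though such masking isn't established.

Whatever your system, test bare and coated particles side by side, each with fucoidan and with vehicle, for every surface chemistry. Use washed cells in serum-free medium to keep serum proteins off the bare particles. A workable protocol is 2.5 mg/mL fucoidan for 30 minutes, then fluorescent particles for 2 hours, both at 37 °C, followed by flow cytometry. Subtract cell-only background from median fluorescence, and check viability and surface SR-A1 at your dose.

Don't simply lower the dose to avoid the rise. In this system, inhibition of coated particles appears at 2.5 mg/mL but not at 0.25 or 0.025 mg/mL, so a low-dose negative says little. Titrate, including bare particles at each dose.

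Read the coated response against the bare one:

- If bare uptake rises and coated uptake falls, that supports a coating-dependent, fucoidan-sensitive route. Albumin-coated hydroxyl polymersomes show this reversal, and their uptake also falls in serum-containing medium. Albumin-coated methoxy ones lose the rise but show only a downward trend.
- If bare uptake rises and coated uptake stays flat or rises, receptor involvement is unresolved. Expect an upward trend for albumin-coated phosphate polymersomes.
- If bare uptake is unchanged, there is no sign of this problem.
- If bare uptake falls, inhibition of coated particles cannot be credited to the coating alone.

The rise is known for PEG-b-PPS polymersomes in one cell line, without serum, with fucoidan from one supplier. Whether it extends to primary macrophages, other particle materials or other fucoidan preparations is open, so run the control there too.

Interpret fucoidan's effect on coated particles only after measuring its effect on bare ones at the same dose. Before naming SR-A1, add a receptor-specific test, trying knockdown or a blocking antibody first.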